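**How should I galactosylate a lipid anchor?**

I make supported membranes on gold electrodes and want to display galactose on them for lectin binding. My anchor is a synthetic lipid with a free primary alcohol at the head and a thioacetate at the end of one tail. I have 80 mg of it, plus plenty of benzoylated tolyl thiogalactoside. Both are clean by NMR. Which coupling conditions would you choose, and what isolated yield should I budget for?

Most people would stir the two together and add NIS/TfOH, but that could leave you with hardly any glycolipid. A promoter chosen to attack the donor's sulfur probably attacks thioacetates too, however far they sit from the alcohol.

Let the donor use up the promoter before the lipid goes in. Dry the galactoside over 4 Å sieves in dichloromethane (0.1 M) for 30 minutes and cool to −78 °C. Add 3 equivalents of AgOTf in 1:1 ether/dichloromethane and, five minutes later, exactly 1.0 equivalent of p-toluenesulfenyl chloride. Once TLC shows no donor, slowly add 0.9 equivalent of lipid in dichloromethane. Warm to −20 °C over an hour, quench with diisopropylethylamine when the lipid is gone, and filter through Celite.

This order can bring yields to around 70%, but budget for 50% until you have run a small pilot. The evidence covers few substrates, and the side reaction is inferred, so check your product's mass and look for the S-acetyl singlet near 2.3 ppm.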